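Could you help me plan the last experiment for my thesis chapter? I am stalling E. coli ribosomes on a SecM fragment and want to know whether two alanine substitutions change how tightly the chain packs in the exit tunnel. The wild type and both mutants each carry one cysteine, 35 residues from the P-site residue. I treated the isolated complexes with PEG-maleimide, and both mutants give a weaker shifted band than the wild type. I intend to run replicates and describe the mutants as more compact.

Spend that effort on more cysteine positions. Residue 35 may already be outside the tunnel in all three chains. Labelling there levels off at a value peculiar to each construct, and an extended chain can level off at about half the value of a compact one. Your conclusion could therefore be backwards.

For each construct, place single cysteines 20, 25, 30, 35, 40 and 45 residues from the P site. Treat isolated complexes with 1 mM of 5 kDa PEG-maleimide for two hours on ice, quench, and precipitate the peptidyl-tRNA. After subtracting background, calculate f = shifted/(shifted + unshifted).

Divide each value by that construct's own outer plateau, and report the interval where the ratio crosses one half. Widen the scan if you lack a plateau or a protected floor. A mutant is more compact only if its crossing lies farther from the P site, meaning that more residues fit inside.

Include compact and extended references, and confirm that protected cysteines become reactive after RNase treatment. Until then, describe your gel as showing accessibility at position 35.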